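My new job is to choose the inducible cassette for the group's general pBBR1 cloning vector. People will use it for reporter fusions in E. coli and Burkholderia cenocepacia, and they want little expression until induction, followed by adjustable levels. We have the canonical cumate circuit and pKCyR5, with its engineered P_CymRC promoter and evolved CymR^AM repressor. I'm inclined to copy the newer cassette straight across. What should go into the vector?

Copying it unchanged would work against both requests. In these hosts on pBBR1, the evolved cassette leaks more than the canonical one and responds so strongly at low doses that there is less room to titrate. The repressor substitutions S110G and A171V cause both effects.

I'll still start from pKCyR5, keeping P_CymRC and the codon-optimized repressor gene, but I'll restore serine 110 and alanine 171. This version, CymR^GV, regains the wider response and is tighter than either cassette in our freezer. I need both changes, because each substitution raises leak alone in the canonical repressor.

For the vector sheet, I'll run GFP in triplicate for 24 hours at 37°C in LB with 0.5% NaCl. Cumate in ethanol will run from 2.5 to 200 µM for E. coli and up to 400 µM for B. cenocepacia, with equal-volume ethanol controls. I'll report (fluorescence − blank fluorescence)/(OD600 − blank OD600), including the uninduced value, since some expression remains. The shared vector gets P_CymRC with CymR^GV.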